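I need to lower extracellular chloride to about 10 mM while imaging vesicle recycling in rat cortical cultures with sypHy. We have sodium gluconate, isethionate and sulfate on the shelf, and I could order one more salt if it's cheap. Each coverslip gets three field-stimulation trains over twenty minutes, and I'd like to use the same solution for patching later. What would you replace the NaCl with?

I'd order sodium methanesulfonate. It's inexpensive, binds little calcium and works well for both imaging and patching. Use (in mM) 119 sodium methanesulfonate, 2.5 KCl, 2 CaCl2, 2 MgCl2, 25 HEPES and 30 glucose, which leaves 10.5 mM chloride. Adjust to pH 7.4 with NaOH and match the osmolality to your control saline.

To start today, isethionate is nearly as good. Gluconate binds enough calcium to reduce release unless you compensate, and sulfate both binds calcium and changes ionic strength. Expect slower reacidification of glutamatergic vesicles in low chloride. Their final pH can also become sensitive to trapped buffer, so if you use gluconate and sypHy settles above baseline, try 5 mM HEPES in both salines.

For imaging, add 10 µM CNQX and 50 µM AP5 to both salines, plus 10 µM gabazine because low chloride can make GABA excitatory. Run the trains as control, low chloride and washout, at least five minutes apart, completing the switch to low chloride shortly before its train to limit cytosolic changes. Give a few coverslips all three trains in control saline to measure rundown, and watch resting fluorescence, since chloride removal can shift cellular pH.

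When you patch, ground the bath through a 3 M KCl agar bridge near the outflow, because a bare Ag/AgCl pellet will shift by tens of millivolts. Seal in normal saline before switching, correct for the junction potential, and omit whichever blockers would hide the currents you want.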